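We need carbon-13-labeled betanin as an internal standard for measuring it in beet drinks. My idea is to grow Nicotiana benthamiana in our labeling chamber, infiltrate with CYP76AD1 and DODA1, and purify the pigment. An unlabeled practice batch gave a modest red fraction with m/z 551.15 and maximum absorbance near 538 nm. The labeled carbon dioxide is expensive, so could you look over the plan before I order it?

Add a betanidin or cyclo-DOPA 5-O-glucosyltransferase, and check the product against both betanin and gomphrenin I before buying gas. Your present fraction is probably gomphrenin I. With only two genes supplied, a leaf enzyme seems to glucosylate betanidin at position 6, while betanin needs position 5. Your mass and absorbance readings fit both, but the wrong isomer would elute apart from your analyte and correct poorly for ion suppression.

Make another unlabeled batch, infiltrating several leaves with two genes and several with three. Use beetroot extract to locate betanin and isobetanin, and obtain gomphrenin I from Gomphrena globosa flowers. Start with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes on C18, adjusting until the references separate. Compare retention times, then spike each reference into its own portion of extract. The correct one raises your peak without dividing it.

The two-gene product is not firmly established, so test your existing fraction too. Order the gas once the three-gene pigment matches betanin. You should also get considerably more pigment that way.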